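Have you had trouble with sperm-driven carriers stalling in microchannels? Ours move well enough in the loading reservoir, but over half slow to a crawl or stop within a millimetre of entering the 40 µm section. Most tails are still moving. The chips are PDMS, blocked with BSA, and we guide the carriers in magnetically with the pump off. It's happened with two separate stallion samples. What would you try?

My best bet is that the carriers are being held against a wall. Beating tails suggest the cells are mostly fine, and BSA doesn't reliably stop synthetic surfaces sticking to PDMS. A nearby permanent magnet makes this worse, because its gradient pulls carriers into the floor or sidewall.

Focus through a few stalled carriers to see where they sit, then remove the field. If they swim off, move the magnet back or use a uniform coil field of a few millitesla, aligned with the channel. Even a slight tilt can keep steering them into a surface.

If they stay put, pivoting about one point, suspect adhesion. Try 1% Pluronic F-127 for an hour on hydrophobic PDMS, before it sees any protein, then rinse well and run in medium containing about 3 mg/mL BSA. Treat the carriers too, before adding sperm. For a glass floor or freshly oxidised PDMS, PLL-g-PEG at 0.1 mg/mL is the better choice.

The next candidate is residual flow. Even with the pump off, a millimetre of level difference can drive a current comparable to swimming speed in a short, narrow channel. Add a few 1 µm tracer beads, and if they drift, equalise the reservoirs, cover them and close off the tubing. Check the actual channel height as well, since a shallow section adds drag and can catch carriers.

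If the tails weaken over time and free sperm also slow there, look at the medium. PDMS takes up water and can release uncured material, so bake the chips thoroughly, soak them overnight and keep the whole chip humid at 37 °C.

I'd do the field and tracer checks on your current chip first, then compare BSA with Pluronic using one split sample, counting how many of about 30 carriers pass 2 mm. If stalling persists, move to an 80 to 100 µm channel with a tapered entrance.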